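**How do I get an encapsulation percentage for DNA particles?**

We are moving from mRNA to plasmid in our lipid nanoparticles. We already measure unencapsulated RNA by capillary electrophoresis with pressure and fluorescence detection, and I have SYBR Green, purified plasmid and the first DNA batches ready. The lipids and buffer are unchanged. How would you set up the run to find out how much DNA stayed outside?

**Best answer:** Most people would load their RNA program and just change the standards. Unfortunately, on bare silica at normal polarity, free plasmid arrives together with the particles, which fluoresce too. You would either mistake particle signal for free DNA or see no separate peak and assume everything was packaged.

Make two changes together: shut down electroosmotic flow with a one-minute dynamic neutral coating rinse, and flip the polarity. Begin at −10 kV plus 0.6 psi forward, in 25 mM Tris (pH 8.0) with 1:10,000 SYBR Green. On a 50 µm, 40 cm capillary read at 30 cm, a stained sample should give free plasmid at roughly 2–3 minutes, with particles following from about 4.

For total DNA, open a separate aliquot with propanol before staining (10–50% for ten minutes, at a level where release levels off). Convert both early peaks to dilution-corrected concentrations using matrix-matched standards. Encapsulation is then 100 × (1 − free / total).

This hasn't been widely validated, so test whether known plasmid additions are recovered in the early peak. Keep your old program for mRNA.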